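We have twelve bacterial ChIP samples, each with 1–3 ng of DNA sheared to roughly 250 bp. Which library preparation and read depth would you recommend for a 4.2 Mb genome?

I'd use NEBNext Ultra II DNA with unique dual indexes and aim for about 5 million read pairs per sample, at 2 × 50 or 2 × 75 bp. With 250 bp inserts, that gives roughly 300-fold fragment coverage of your genome before duplicate removal, which is ample. Your 1 to 3 ng is within the kit's range, and you want the standard version, since the FS version would fragment the DNA again.

Start from the same mass for each sample if you can, measured by a high-sensitivity Qubit assay, and prepare all twelve together. Dilute the adaptor 1:25 to limit dimers, and skip size selection in favour of the 0.9× bead cleanup, which preserves complexity. Expect to need about 10 to 12 PCR cycles. Keeping back half of the ligated material gives you a second chance, at the cost of one extra cycle and some complexity.

On a TapeStation or Bioanalyzer, the libraries should peak around 370 to 400 bp. If you see adaptor dimer at about 130 to 150 bp, repeat the bead cleanup, because dimers cluster preferentially. Quantify by qPCR and pool equimolarly. Include an input library for each strain or condition if these aren't among the twelve, since growing bacteria have more DNA near the origin, which can resemble enrichment.

You need about 60 million pairs plus inputs, so a small NextSeq run or part of a shared NovaSeq lane will do. Take 2 × 150 bp if it is cheaper, and trim the adaptors. For strong, sharp peaks, 1 to 2 million reads each is usually enough, while weak, broad enrichment may justify 10 million. Paired ends are worth having because single-end duplicate removal flattens real peaks on a small genome.

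KAPA HyperPrep is equally good if your facility already uses it, and ThruPLEX DNA-Seq is better if samples fall well below 1 ng. Before committing, check enrichment by qPCR at one known site and one negative locus.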